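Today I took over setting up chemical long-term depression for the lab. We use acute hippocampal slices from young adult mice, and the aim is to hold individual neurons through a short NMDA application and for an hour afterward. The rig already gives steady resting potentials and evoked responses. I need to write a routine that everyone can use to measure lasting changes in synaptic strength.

Starting the stimulus is easy, but what stops it? My first thought was to turn the valve back to drug-free solution. Yet a 2 mL bath at 3 mL/min takes two minutes to exchange by 95%, and the tissue lags behind. Meanwhile, depolarized cells have lost much of their magnesium block. That probably explains why some never recover after washout alone, and excluding them could skew our sample.

So our routine needs an antagonist to finish the exposure. I will specify three minutes of 20 µM NMDA, followed without a gap by five minutes of 100 µM APV, and then ordinary perfusion. The artificial cerebrospinal fluid will have 1.3 mM magnesium and 1 mM ascorbate at every stage.

APV gets its own prefilled tubing, with the delay measured. If it comes late, the receptors stay active, and if it comes early, it may block the depression we want. Controls will get APV without NMDA.

I cannot say how much each ingredient helps. My first recordings will check both how many cells regain their resting potential and whether responses stay smaller.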